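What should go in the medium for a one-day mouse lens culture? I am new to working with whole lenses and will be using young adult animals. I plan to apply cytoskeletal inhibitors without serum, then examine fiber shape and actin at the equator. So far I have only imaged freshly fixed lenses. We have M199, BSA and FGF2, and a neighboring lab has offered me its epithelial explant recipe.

Most people would copy the explant recipe, but its roughly 100 ng/mL FGF2 is meant to induce differentiation and far exceeds what an intact lens needs. FGF restrains basal protrusions, and as little as 5–25 ng/mL leaves the tips overly smooth and crowded, which can conceal an inhibitor's action.

Use **1 ng/mL FGF2** in every well, in M199 with 0.1% BSA, 2 mM L-glutamine and antimicrobials. That is a 1:1,000 dilution of a 1 µg/mL stock. Young fibers then keep elongating and stay close to normal for 24 hours, whereas without FGF2 they sprout extra protrusions and lose their regular packing.

This figure has only limited, qualitative support, so put your fresh images to use. Line them up with vehicle controls at the equatorial fulcrum. Both should show smooth hexagons with lamellipodia farther back. If they disagree, pick the best of 0, 0.5, 1 and 5 ng/mL.

Check customary drug doses too. Start (S)-nitro-blebbistatin at 40 µM, because 50 µM makes fibers look abnormal, and find each other compound's toxic limit separately.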